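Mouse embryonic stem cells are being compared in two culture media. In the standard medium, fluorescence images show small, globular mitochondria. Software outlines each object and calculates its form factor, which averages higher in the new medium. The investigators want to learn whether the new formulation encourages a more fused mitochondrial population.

Determine whether the mitochondria grew or shrank, preferably by electron microscopy, before interpreting their outlines. The reason follows from how an outline becomes a score.

The software computes F = P²/(4πA) from perimeter P and area A. Any circle gives 1, whatever its radius, so F contains no information about absolute size.

Now let a globule of radius r form a touching bud of radius kr. The microscope cannot separate them, and they are outlined together. Ideally, P = 2πr(1 + k) and A = πr²(1 + k²), giving:

F = (1 + k)²/(1 + k²).

For k = 1/4, F is about 1.5. For equal daughters, it is 2. Yet a round-ended rod three times as long as it is wide also gives about 1.5. Division and elongation can thus produce identical increases, although blur alters the exact values.

Size separates these possibilities. Section cells fixed at the imaging time, and measure the farthest-apart edge points on approximately 100–150 profiles per medium across independent cultures. A distribution shifted toward smaller values indicates likely fragmentation. Larger values accompanied by continuous tubules support elongation.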